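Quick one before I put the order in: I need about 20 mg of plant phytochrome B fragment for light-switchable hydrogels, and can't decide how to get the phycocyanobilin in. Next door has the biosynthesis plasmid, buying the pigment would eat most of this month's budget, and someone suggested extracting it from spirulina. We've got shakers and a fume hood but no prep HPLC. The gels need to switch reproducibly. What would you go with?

Borrow the plasmid and co-express. It's nearly free, needs no HPLC and is an established route for PhyB hydrogels. Check that its origin and antibiotic marker are compatible with yours.

Try 1 L first, inducing overnight at 18 °C in the dark, and expect to need several litres. Purify under dim green light and pool everything into one aliquoted lot for reproducibility.

Pigment loading can be incomplete, so record spectra after 660 and 740 nm illumination, and match gels by both switchable and total protein.

If loading is poor, add 0.5 mM 5-aminolevulinic acid at induction. Weaker PhyB induction may also help pigment synthesis keep up, so try tenfold less inducer and compare spectra. Failing that, wash spirulina with methanol, reflux it overnight in fresh methanol in the hood, and add the concentrated pigment to your lysate before purification.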